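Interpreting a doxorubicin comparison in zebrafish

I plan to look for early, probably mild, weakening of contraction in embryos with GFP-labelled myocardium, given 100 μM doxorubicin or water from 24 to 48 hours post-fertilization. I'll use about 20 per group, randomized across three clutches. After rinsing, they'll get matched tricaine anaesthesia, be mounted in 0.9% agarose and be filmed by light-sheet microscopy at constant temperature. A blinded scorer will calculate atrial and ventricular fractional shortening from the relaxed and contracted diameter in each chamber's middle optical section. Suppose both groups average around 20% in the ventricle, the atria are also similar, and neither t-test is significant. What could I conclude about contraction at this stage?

Fractional shortening records how much one diameter changes in one plane. Embryonic heart chambers are curved and irregular, contract unevenly and move through the optical section as they beat. A middle diameter therefore misses weakening along the other axes or elsewhere in the wall, and its value depends on how each embryo lies. Blinding and matched anaesthesia protect against bias, but cannot recover that missing information.

This matters when the expected effect is mild. If the standard deviation between embryos were roughly five percentage points, 20 per group would give a 95% confidence interval of about ±3 points on the difference. A true fall from 20% to 18% would usually go undetected. Yet if all three axes shortened equally, that would lower ejection fraction from about 49% to 45%, just the sort of early change you are seeking.

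You could conclude that **there was no detectable change in mid-chamber shortening at 48 hours, but mild weakening remains possible**. A large loss of shortening along the measured diameters is unlikely. Report each difference with its confidence interval, allowing for clutch. To test overall pumping, film several beats at each plane through the whole heart, reconstruct end-diastolic and end-systolic volumes, and compare ejection fraction and stroke volume.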